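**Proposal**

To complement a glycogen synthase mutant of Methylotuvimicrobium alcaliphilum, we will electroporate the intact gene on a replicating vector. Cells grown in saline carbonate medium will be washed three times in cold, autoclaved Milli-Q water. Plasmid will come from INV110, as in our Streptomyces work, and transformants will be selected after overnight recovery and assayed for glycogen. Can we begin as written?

**Review**

Carry-over from such a salty medium could cause arcing, but your washes deal with that.

I would question the borrowing of a plasmid host from work on a different organism. Recipients disagree about methylation. Removing it lets DNA evade nucleases in some species, while in others it probably exposes sites to attack. A habit that helps in one project can thus defeat the next.

INV110 makes DNA without Dam or Dcm marks, and M. alcaliphilum is a species in which that can mean no transformants. You would probably blame a frail mutant and spend weeks adjusting the pulse.

Make one change before starting: propagate the plasmid in a Dam⁺ Dcm⁺ strain, either TOP10 or DH10B. Don't settle for BL21, because it lacks Dcm, and losing that mark can also abolish transformation. Remake any existing tube that came from INV110 or whose origin is unrecorded. Run empty vector from the new host and a no-DNA control in the same session, and check colonies by PCR before measuring glycogen.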